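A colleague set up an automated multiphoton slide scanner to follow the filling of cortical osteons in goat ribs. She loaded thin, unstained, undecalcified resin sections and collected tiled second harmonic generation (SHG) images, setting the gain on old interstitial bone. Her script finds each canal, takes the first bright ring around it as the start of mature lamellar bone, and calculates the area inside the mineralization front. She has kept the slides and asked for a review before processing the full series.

The rule that labels the bright ring needs replacing. In a filling osteon, that ring is likely to be deep osteoid, which can outshine mature bone while containing few fibrils and almost no mineral. Attenuation by mineral is one possible explanation. The script would therefore put the front too far into the canal, by roughly 8 µm, and underestimate the enclosed area. A fixed correction will fail because the band varies and is sometimes missing.

Rescan with the gain set on the ring, since the present setting may saturate it. Next, map calcium and phosphorus on those same sections and align each tile using osteocyte lacunae. Matching the canal edges would erase the very gap being sought.

Draw the front from the mineral map, treating the roughly 10 µm calcium gradient as its own zone. Provisionally call the adjoining SHG-positive, mineral-poor ring deep osteoid, and check for birefringence continuous with the lamellae by rotating crossed polarizers. Support for this brightness pattern is still slender, so verify it in several goats using neighboring regions of similar lamellar orientation.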